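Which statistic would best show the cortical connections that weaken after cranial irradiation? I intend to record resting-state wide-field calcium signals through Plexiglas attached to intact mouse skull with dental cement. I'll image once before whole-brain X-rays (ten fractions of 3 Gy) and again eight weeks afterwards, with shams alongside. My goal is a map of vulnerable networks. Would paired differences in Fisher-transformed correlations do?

Settle the surgery date before the statistic. Anecdotally, irradiation can spoil the optics of such windows, for reasons nobody has pinned down. A noisier or blurrier view shifts correlations, so your map could partly reflect the implant. Shams miss this because their windows get no dose.

Keep the paired design only if a pilot shows that irradiated and sham windows both retain their clarity, reflectance and vessel sharpness for eight weeks. Otherwise, randomize age-matched mice, implant after radiation or sham treatment, verify comparable optics, and compare the transformed correlations between cohorts.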